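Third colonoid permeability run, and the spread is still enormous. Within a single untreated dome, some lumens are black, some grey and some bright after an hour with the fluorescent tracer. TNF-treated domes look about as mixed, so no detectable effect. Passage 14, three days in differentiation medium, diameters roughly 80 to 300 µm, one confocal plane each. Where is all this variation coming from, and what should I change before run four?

My best bet is real differences between organoids, amplified by the imaging. One transient rupture can fill a lumen, and even at equal permeability, an 80 µm sphere fills nearly four times faster than a 300 µm one. Off-centre planes, depth and uneven tracer penetration add further spread.

Before run four, image one untreated dome before adding tracer, then every five minutes for an hour. Sudden filling suggests rupture, so handle gently and avoid swollen organoids. Gradual filling that tracks diameter calls for a narrower size range. Dim gel in the dome centre calls for smaller domes, around 10 µl. Lumens that glow beforehand contain autofluorescent debris. If your tracer is Lucifer yellow, cells may also pump it into intact lumens. This varies between labs and is uncertain in colonoids, so check for lumens becoming brighter than the gel.

For the run itself, use 4 kDa FITC-dextran at about 1 mg/ml and leave it in, since washing lets leaky lumens empty. Preselect intact organoids of 100 to 200 µm at similar depths, take short stacks, and divide equatorial lumen intensity by that of the adjacent gel. Score 20 to 30 per well in at least three wells, comparing the fraction above a preset threshold, with wells as replicates.

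Include 2 to 5 mM EGTA as a positive control. If that separates cleanly but TNF doesn't, try 24 hours of TNF plus interferon gamma, starting at 10 ng/ml each. If untreated domes remain too mixed, move to Transwell monolayers.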